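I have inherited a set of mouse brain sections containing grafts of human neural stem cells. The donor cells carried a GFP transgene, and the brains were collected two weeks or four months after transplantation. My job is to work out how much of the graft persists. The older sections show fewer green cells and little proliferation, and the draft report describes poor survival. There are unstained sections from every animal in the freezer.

Green requires continued expression, so I need independent evidence of absence. In fly larvae prevented from pupariating, late-induced prospero neuroblasts become quiescent-like and often lose GFP while keeping Miranda, which mimics regression. That does not establish the same behavior in grafts, but I can check.

I will stain for human nuclear antigen, count donor nuclei without consulting GFP, and then calculate green donor cells divided by all donor cells at each age. Stable totals with a declining ratio would mean lost labelling. Only declining donor totals would support the draft's conclusion.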